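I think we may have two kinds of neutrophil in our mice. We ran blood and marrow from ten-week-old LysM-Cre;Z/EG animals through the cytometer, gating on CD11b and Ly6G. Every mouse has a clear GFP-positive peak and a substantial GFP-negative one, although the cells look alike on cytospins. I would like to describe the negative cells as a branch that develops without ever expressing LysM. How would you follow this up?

Your two peaks could come from Z/EG itself. This randomly inserted CAG transgene can label nearly all blood cells when Cre acts early, yet miss granulocytes when Cre arrives later. Another driver on Z/EG could reproduce the same gap.

1. Give priority to crossing LysM-Cre with ROSA26-YFP, which changes both locus and promoter. Run it beside Z/EG at ten weeks. If the negative peak largely disappears, the case for a separate branch goes with it.
2. Test expression by crossing each reporter to a germline Cre. At ten weeks, divide reporter-positive neutrophils by all gated neutrophils. If the result is far short of 100%, that reporter's negatives are uninformative.
3. Test timing separately, because passing the germline control says nothing about recombination during myeloid development. Use an independent Cre known to act efficiently at that stage and calculate the same fraction, keeping the ROSA26 comparison. Believe a negative only when the reporter passes both tests.
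4. Confirm both signals with an anti-GFP antibody, which also recognises YFP, in fixed, permeabilised cells. Draw gates from Cre-negative cells prepared identically.
5. Sample blood, marrow and spleen, keeping results separate for each animal, cell type and reporter. Be suspicious wherever labelled precursors lack labelled mature progeny.
6. Where the lines disagree, sort GFP-negative neutrophils for genomic PCR. A recombined allele points to an expression or detection failure. An intact allele cannot show that Cre was never present, since Z/EG can stay unrecombined, with a methylated promoter, in blood cells exposed to Cre.
7. Interpret positives as a history of Cre activity. Neutrophils express LysM themselves, so a claim about their precursors needs a second driver on the validated reporter and preferably tracing without Cre.

Not every lab sees the same reporter differences, so use these controls to find out what holds in your animals.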